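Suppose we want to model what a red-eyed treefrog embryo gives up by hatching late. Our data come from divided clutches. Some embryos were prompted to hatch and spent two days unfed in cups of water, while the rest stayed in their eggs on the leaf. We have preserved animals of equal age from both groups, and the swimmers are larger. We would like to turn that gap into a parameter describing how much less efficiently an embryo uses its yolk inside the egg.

Before you estimate anything, turn those animals belly up under the microscope, and open any you cannot see into. For hatched and unhatched alike, record yolk, swallowed material and feces as three separate scores. Why? Nobody fed the swimmers, but cups acquire biofilm. Two days can be enough for a tadpole to be full and defecating while its unhatched sibling holds only yolk. We don't know how much tissue that adds, but your model would count all of it as a cost of staying in the egg. Fit the parameter only to ages before swallowed material appears.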